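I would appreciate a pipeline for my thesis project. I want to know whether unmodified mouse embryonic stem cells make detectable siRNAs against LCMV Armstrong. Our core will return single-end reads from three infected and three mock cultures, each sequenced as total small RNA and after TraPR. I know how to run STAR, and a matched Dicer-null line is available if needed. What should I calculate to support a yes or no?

Build your answer around two counts, one including and one excluding terminal reads with a non-templated 5′ G. These account for the 20-nt viral peak in infected spleen. In TraPR libraries from cells like yours, 21-nt terminal reads shift the apparent siRNA peak to 21 nt, so counting everything of siRNA length may exaggerate a weak response.

1. Give STAR a single mouse-plus-LCMV reference with the segment ends complete. Align 18–32-nt reads with soft-clipping, at least 16 matched bases and a mismatch fraction capped at 0.1. Treat up to three clipped bases as part of the read's length. Count multimappers once and report values per million 18–32-nt reads.

2. Find out whether your reference has the extra G, then flag reads that start with it at any terminus. On reverse-strand records, it will be a final C.

3. Keep the ends in your phasing analysis. Examine each strand across the segment and in the terminal 100 nt, because a strong signal there can vanish in the overall picture. A pile of reads at the very end shares a register whatever made it, so look for successive 22-nt steps inward. Give internal reads the standard length, strand and phasing checks.

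4. Put the 21–23-nt counts, length peaks and phasing side by side, with and without flagged reads, for each replicate. Spend most of your attention here. You will learn whether your yes or no depends on these reads, although you won't learn their source.

5. If you want to exclude them as siRNAs, use your Dicer-null line. They must persist at similar levels in its total small RNA, normalized to spike-ins and viral RNA load, as losing Dicer removes most miRNAs. The 20-nt species does occur without Dicer, but the question is unsettled for the 21-nt reads.

Filtering is not a validated improvement, so don't simply substitute the smaller number. If your answer holds both ways, use the ordinary count with these checks. If it changes, put both counts in the thesis.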